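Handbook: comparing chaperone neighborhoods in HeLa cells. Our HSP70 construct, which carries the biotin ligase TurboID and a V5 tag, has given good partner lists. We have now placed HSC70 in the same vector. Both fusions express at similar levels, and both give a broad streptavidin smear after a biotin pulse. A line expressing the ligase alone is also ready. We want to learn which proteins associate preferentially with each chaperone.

Keep the shared vector design and run the usual comparison.

Borrowing a paralog's construct is risky when partners are captured through a fused ubiquitin. Wild-type ubiquitin can erase nearly all HSC70 hits while sparing HSP70, probably because chains built on lysine 48 trigger degradation, so those traps are made with K48R. These baits label their neighbors with a biotin ligase and carry no fused ubiquitin. There is nothing to rebuild.

1. Label replicate cultures of all three lines with the same biotin pulse, because labeling time affects how many proteins are recovered.
2. Capture on streptavidin and wash stringently, since the covalent label survives washes that remove loosely bound proteins.
3. Compare each bait with the ligase alone at a 5% false discovery rate, to discount general labeling.
4. Look for HOP, HIP and HSP90, because known partners suggest that the fusion functions.
5. Compare the baits directly, allowing for bait abundance, and favor differences that recur in independent experiments.

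Report the hits as neighbors, because proximity does not establish direct binding.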